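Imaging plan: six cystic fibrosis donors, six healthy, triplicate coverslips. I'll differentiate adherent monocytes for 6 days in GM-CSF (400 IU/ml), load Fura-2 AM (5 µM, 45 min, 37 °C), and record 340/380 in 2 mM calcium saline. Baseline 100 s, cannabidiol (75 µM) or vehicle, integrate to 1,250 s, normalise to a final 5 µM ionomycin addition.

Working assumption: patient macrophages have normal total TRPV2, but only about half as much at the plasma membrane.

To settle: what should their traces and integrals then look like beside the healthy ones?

The Fura-2 ratio follows free cytosolic calcium, which reflects entry and internal release minus clearance. With 2 mM calcium outside, opening surface TRPV2 should give a sustained rise. Halving the surface channels should roughly halve that entry, provided that their gating and driving force are similar, regardless of total protein.

Cannabidiol also acts on TRPV1, TRPA1 and TRPM8, so unequal expression of these could imitate or hide a TRPV2 difference. However, it inhibits TRPM8, which should contribute little at rest, and TRPV2 is generally much more prominent in macrophages than TRPV1 or TRPA1. To cancel the expected deficit, these minor channels would have to supply extra influx, specifically in patients, equal to half the healthy TRPV2 influx. Nothing given suggests that.

A more plausible background comes from the dose, since 75 µM cannabidiol can release calcium from organelles and perturb membranes. Cells with no surface TRPV2 might therefore still show some rise above vehicle. A shared background would narrow the proportional gap, but would have to dominate the response to conceal it. Calcium-free saline and a TRPV2 inhibitor such as tranilast would help estimate its share. If patients had no functional channel deficit, the two groups' traces should largely overlap.

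On the working assumption, patient traces should rise more slowly after the addition at 100 s and reach a lower level, giving smaller ionomycin-normalised integrals to 1,250 s. Vehicle traces should stay near baseline, and both groups should respond strongly to ionomycin, which bypasses TRPV2 and so preserves the difference on normalisation. The baseline-subtracted patient integral should be clearly reduced but need not be exactly half, because background release, clearance and the dye's nonlinear response all intervene between channel number and signal.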